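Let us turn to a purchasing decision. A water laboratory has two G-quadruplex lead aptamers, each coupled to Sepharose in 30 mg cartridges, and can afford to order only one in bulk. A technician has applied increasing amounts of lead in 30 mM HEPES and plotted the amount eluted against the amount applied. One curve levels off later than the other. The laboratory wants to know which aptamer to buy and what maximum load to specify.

Those curves cannot settle either question. In HEPES alone, lead sticks to the backbone and support as well as the recognition site, so the apparent winner may simply offer more indiscriminate binding. You have to quiet that background before measuring capacity.

Redo the curves in 5 mM magnesium chloride at pH 6.0, with nothing added. Magnesium probably occupies the nonspecific sites, although that explanation is unproven. Working at 4 °C, condition with 5 mL, apply a 1 mL sample, and wash with a full 5 mL. Then move to room temperature and elute with three 250 µL portions of 1 mM EDTA, pH 6.0, letting each stand for seven minutes.

Begin with 30 ng each of lead, cadmium and cobalt, and put a poly-T cartridge alongside. You want around eight-tenths of the lead back from each aptamer, around one-tenth from poly-T, and little of either competitor. Only then raise the load until recovery drops, probably at a few hundred nanograms. Buy on that capacity, and specify a maximum below it.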